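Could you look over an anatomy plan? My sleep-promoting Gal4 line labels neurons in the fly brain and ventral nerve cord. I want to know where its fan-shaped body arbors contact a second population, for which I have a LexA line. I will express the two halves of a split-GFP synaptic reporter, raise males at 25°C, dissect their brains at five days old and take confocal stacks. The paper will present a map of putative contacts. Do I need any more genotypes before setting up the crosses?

Your readout is fluorescence at a visible location in a dissected brain, and no neurons are being activated. The usual imaging controls will therefore do.

Cord expression becomes a concern when a whole fly's behavior is credited to its brain. With at least one sleep-promoting driver, males in constant darkness sleep more during dTrpA1 activation and less afterward, and suppressing cord expression with tsh-Gal80 removes the drop while leaving sleep induction. An activity monitor cannot show which labelled cells produced an effect. Your stacks show directly where the contacts lie, and you have no recovery sleep to interpret.

1. Prepare flies carrying both drivers and both reporter halves.
2. Prepare controls lacking each driver in turn, to reveal leak and background.
3. Counterstain the neuropil, and process all genotypes together.
4. Image with the same settings, and score signal by fan-shaped body layer in several brains.
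5. Image each driver with a membrane marker to confirm that the arbors overlap there.

Set up these crosses as planned, without adding tsh-Gal80.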